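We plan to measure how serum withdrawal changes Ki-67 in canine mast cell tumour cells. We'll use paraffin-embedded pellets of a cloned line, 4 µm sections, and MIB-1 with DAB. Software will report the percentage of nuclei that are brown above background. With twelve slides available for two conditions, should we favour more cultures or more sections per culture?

Replication only helps if the score counts the right cells, and a rule based on colour alone sweeps in anything else that stains. In excised mast cell tumours, faintly and nonspecifically stained granulocytes inflate such scores, which is why strong nuclei per mm² is preferred there.

That error needs a second cell population, however, and a cloned line supplies neither granulocytes nor stroma. Every nucleus in your pellets belongs to a tumour cell.

Keep percent positive, including the paler nuclei, and spend the slides on cultures. Run six independent experiments, each with fed and starved cells, take one section per pellet, and analyse the six pairs.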